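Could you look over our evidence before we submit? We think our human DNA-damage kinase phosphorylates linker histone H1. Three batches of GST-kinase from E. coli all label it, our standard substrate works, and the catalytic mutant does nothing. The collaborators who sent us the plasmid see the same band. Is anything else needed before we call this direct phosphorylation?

Yes, test it without GST. A fusion preparation can acquire an extra substrate while passing both your controls, and your collaborators' identical construct would share that behaviour. Cut the tag from half of one batch and remove the tag and protease. Run this beside the mock-treated half and a His-tagged version on H1 and your standard substrate, using equimolar enzyme within the linear range. Compare the H1-to-standard ratios after subtracting background. If they agree, claim direct phosphorylation in vitro. If only H1 labelling is lost without GST, report that it depends on the fusion preparation.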